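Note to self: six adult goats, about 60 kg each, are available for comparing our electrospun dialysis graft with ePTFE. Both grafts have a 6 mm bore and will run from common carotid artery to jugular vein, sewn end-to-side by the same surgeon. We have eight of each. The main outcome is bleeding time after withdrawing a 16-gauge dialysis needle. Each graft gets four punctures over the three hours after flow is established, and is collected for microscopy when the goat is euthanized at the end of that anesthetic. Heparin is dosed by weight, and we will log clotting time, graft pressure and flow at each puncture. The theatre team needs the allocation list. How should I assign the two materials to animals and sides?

You have six goats, each with two usable sides, and enough grafts for six pairs with two spares of each material. Bleeding time will depend on platelets, blood pressure and heparin response, which vary among goats even with dosing by weight. Giving each animal one material would mix all that into a comparison of three against three. Giving each both lets much of it cancel.

Could the two grafts interfere with each other? Two shunts increase cardiac load and divert carotid blood, which would weigh more heavily in a recovery study. Here the procedure is terminal, and you are logging pressure and flow. One material might also affect circulating platelets, but over three hours I would expect that to be small beside the local sealing of a needle hole. Neither concern justifies losing the pairing.

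Bore, needle and surgeon already match. Side could affect the ease of sewing, but that is easily balanced. Timing matters more, because a graft that is always opened and punctured first would meet a different heparin level, which could pass for a material effect. Recording clotting time would reveal that imbalance without reliably removing it.

So give every goat one graft of each material, drawing the six animals at random into the following slots. Goats one and two get electrospun on the left and ePTFE on the right, with electrospun sewn first. Goat three gets the same sides, with ePTFE sewn first. Goat four gets electrospun on the right and ePTFE on the left, with electrospun sewn first. Goats five and six get the same sides as goat four, with ePTFE sewn first. Each material is then on the left three times and sewn first three times.

Send that list, with one instruction on timing: establish flow through both grafts together and puncture them in closely spaced pairs, alternating which material goes first. Analyze the results as six paired comparisons, since repeated punctures do not add independent animals. I am confident this is the best use of these goats, although six pairs could still miss a modest difference.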